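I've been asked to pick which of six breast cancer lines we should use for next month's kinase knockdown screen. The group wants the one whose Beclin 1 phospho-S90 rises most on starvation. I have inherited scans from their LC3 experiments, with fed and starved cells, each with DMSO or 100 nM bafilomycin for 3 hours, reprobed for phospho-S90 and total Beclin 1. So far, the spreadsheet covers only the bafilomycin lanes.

I can't rank from that spreadsheet. This much bafilomycin can raise phospho-S90 without any starvation, so I might discard our best responder just because the drug lifted its fed baseline. I'll quantify the DMSO lanes, divide phospho-S90 by total Beclin 1, and rank by starved over fed.

N-acetylcysteine blocks the drug's effect, so reactive oxygen species are the likely cause, although support is slim. I shouldn't assume our lines behave alike, either. I'll give fed bafilomycin over fed DMSO its own column and keep it out of the ranking.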